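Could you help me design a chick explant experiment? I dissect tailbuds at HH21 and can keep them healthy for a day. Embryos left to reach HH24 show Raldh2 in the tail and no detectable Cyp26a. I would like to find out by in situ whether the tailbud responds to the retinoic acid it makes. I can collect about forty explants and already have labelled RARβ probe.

Change the readout to Crabp2 before dissecting anything. At the age your explants will reach, RARβ is faint in the tailbud even with signalling under way. Your controls would look almost negative, leaving an inhibitor little to reduce. Crabp2 does report there, possibly because its response elements are DR1/DR2 whereas RARβ's is DR5.

1. Prepare antisense Crabp2 probe, verifying that the template is not Crabp1.
2. Divide matched explants among vehicle, RAR plus RXR antagonists (5 µM), the synthesis inhibitor disulfiram (1-10 µM), and all-trans retinoic acid (100 nM).
3. Fix after 24 hours, hybridise, and develop every group together.
4. Section them, scoring mesoderm progenitors and the neural and notochord parts of the chordoneural hinge individually.

Both blocking treatments should weaken staining, and retinoic acid should strengthen it. Give the blocked groups priority, since induction cannot establish that normal expression needs retinoic acid. Allow for about a quarter of antagonist-treated pieces showing no clear drop. Support for this approach comes from small samples, so repeat it with another batch, and don't translate colour into concentration.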